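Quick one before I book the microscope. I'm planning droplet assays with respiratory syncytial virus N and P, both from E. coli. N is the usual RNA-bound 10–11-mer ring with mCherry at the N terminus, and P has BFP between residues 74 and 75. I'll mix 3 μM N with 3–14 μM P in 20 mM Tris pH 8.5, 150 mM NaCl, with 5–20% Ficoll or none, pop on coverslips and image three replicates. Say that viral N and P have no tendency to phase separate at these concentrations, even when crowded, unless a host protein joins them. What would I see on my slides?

The supposition concerns native N and P, whereas the slides carry fluorescent fusions, so the first question is whether the tags could create droplets themselves. Each N ring displays ten or eleven mCherry molecules and each P tetramer four BFPs, which could amplify weak contacts. Comparing slides with and without Ficoll would not cancel this, because crowding would also strengthen those contacts.

However, mCherry and the usual BFPs are soluble, essentially monomeric proteins. Here they are present at only 3–14 μM, and 150 mM NaCl screens much of their electrostatic attraction. Tags can shift the boundary of a system already close to condensing, but they would have to supply most of the cohesion for proteins with no such tendency. That is unlikely.

Ficoll also changes viscosity and refractive index, so crowded and uncrowded slides may differ slightly in brightness and in how quickly debris settles. Neither effect produces round, fusing bodies enriched in both colours. N can still bind P, but small soluble complexes are below optical resolution.

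Under the stated supposition, the slides would show evenly diffuse red and blue fluorescence at every P concentration, with or without Ficoll, and no droplets in transmitted light. There might be a faint film on the glass and occasional irregular specks that do not fuse. Abundant two-colour droplets that merge and round up, while each protein alone stays diffuse, would be evidence against the need for a host protein.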